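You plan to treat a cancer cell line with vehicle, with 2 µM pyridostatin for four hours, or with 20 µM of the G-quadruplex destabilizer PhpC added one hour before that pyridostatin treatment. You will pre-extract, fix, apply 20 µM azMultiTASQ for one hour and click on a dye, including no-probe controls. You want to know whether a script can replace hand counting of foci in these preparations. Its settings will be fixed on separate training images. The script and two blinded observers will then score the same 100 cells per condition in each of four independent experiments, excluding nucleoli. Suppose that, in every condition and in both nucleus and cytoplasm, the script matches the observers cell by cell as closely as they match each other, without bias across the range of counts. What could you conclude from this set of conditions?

Two careful people will disagree over faint or touching foci, so the fairest standard I can set for a script is that it differs from them no more than they differ from each other. The supposed result meets that standard. Could it have done so too easily?

Tuning on the test cells would flatter the script, but its settings are fixed on separate images. Observers who expected more foci after pyridostatin might count accordingly, but they are blinded. A pooled correlation could look impressive merely because the treatments differ, whereas here agreement holds cell by cell within each condition. With 1,200 cells from four independent experiments, I am also not relying on one unusually clean staining.

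I would worry most about errors that change with treatment. Pyridostatin may crowd the nucleus with foci that a script merges, while PhpC may leave sparse, dim ones that it misses. Either error would distort a treatment effect, and the different background in the cytoplasm could add another. Yet these would appear as disagreement in one condition or compartment, or as bias at one end of the counts, and none does.

The foci themselves may be an imperfect record of the living cell. Pre-extraction can wash out soluble RNA, fixation can alter access to quadruplexes, and retained pyridostatin might compete with the probe. The no-probe controls reveal background from the dye and click reaction without resolving those questions. However, all of this happens before the image exists, so the script and the observers inherit exactly the same losses. It would bear on a claim about quadruplex abundance or how PhpC acts, but it does not weaken a comparison between ways of counting. That comparison does not even require PhpC to work.

I would conclude, with good confidence, that the script can replace hand counting of nuclear and cytoplasmic foci, outside nucleoli, across these three conditions with this staining and imaging. I would keep the settings fixed and start using it.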